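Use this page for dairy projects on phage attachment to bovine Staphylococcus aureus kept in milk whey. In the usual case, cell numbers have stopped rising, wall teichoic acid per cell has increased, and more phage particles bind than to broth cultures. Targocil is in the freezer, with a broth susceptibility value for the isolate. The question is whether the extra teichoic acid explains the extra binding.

1. Test targocil beside the TarO inhibitors tarocin A1 and tunicamycin, separately and at sublethal doses. In serum, targocil can allow accumulation that TarO inhibitors prevent, and whey needs its own comparison.
2. Quantify teichoic acid from equal cell numbers on native gels with alcian blue, including broth and untreated whey controls. Broth susceptibility cannot show that a drug works in resting cells.
3. Compute (inhibitor − broth)/(whey − broth), and adjust treatment until it approaches zero. Only then assess binding, because a failed block can make the polymer seem irrelevant.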